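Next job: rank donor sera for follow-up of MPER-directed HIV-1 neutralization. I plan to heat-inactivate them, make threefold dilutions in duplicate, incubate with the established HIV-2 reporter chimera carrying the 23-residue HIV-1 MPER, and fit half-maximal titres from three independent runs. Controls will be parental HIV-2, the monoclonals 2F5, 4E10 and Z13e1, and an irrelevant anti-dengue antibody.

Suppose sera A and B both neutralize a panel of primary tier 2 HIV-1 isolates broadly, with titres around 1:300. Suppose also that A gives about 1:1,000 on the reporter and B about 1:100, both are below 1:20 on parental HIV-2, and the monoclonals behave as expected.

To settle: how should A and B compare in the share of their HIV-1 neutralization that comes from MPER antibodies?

Your parental HIV-2 and monoclonal controls support both reporter titres being MPER-specific. The difficulty is converting them into activity against HIV-1. The grafted MPER can be much more accessible than on a closed tier 2 trimer, where it is exposed mainly during a brief window in entry.

Roughly, the MPER share is the reporter titre divided by the chimera's sensitivity advantage, then by 300. With no advantage, A's MPER antibodies would give over three times its entire HIV-1 titre, so the scales already disagree. An illustrative tenfold advantage gives shares of about 33% for A and 3% for B, while a hundredfold advantage makes both negligible.

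The ranking survives if that factor is similar in both sera, but it depends on the antibodies' fine specificity and each isolate's sequence. Some MPER antibodies neutralize the chimera strongly and primary isolates hardly at all, so a tenfold difference between donors is plausible. Your monoclonals cannot calibrate that.

These titres therefore don't establish how the shares compare. B's is probably small, while A's could be anything from negligible to dominant. Follow up A first, but deplete both sera on MPER peptide beads alongside scrambled-peptide controls, confirm removal on the chimera, and retest the tier 2 panel. The fractional loss of titre there estimates each share.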